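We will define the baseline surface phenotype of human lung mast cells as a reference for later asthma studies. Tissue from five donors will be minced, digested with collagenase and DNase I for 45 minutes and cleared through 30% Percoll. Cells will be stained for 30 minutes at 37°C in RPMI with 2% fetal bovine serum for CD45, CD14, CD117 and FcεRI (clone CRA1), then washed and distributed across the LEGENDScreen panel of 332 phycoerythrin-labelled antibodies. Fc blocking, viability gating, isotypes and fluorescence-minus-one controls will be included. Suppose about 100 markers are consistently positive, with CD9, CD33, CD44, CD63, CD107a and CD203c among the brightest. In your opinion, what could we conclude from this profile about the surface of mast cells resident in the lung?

CD63 and CD107a reside mainly on granule and lysosomal membranes in resting mast cells and reach the surface abundantly upon degranulation. Their brightness therefore raises the question of whether preparation stimulated the cells.

CRA1 is a bivalent antibody that binds FcεRIα even when IgE is present, so it can cross-link the receptor as well as label it. RPMI supplies calcium, 37°C permits exocytosis, and 30 minutes is ample time. All of this precedes the panel staining. Fc blocking does not prevent specific binding, activated cells remain viable, and isotype and fluorescence-minus-one controls cannot distinguish induced from resident antigen. Even partial degranulation could greatly increase these markers.

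Mincing and collagenase may add activation and clip sensitive epitopes, weakening individual negative results. DNase and Percoll are comparatively unlikely to matter.

The profile most likely describes isolated, partly activated mast cells and cannot serve as a resting reference. CD9, CD33, CD44 and CD203c are probably present constitutively, but their levels may have shifted, especially for CD203c, while bright CD63 and CD107a are probably induced. Staining should be repeated at 4°C in calcium-free buffer, with CRA1 omitted or added last. Comparing this with warm staining, with and without CRA1, would isolate the antibody's contribution.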